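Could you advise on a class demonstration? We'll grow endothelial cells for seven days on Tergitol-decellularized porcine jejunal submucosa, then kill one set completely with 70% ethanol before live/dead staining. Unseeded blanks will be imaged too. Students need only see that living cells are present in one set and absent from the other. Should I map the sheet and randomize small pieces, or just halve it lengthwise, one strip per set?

People often fret about collagen's background fluorescence, but your blanks will show that. More interesting is that halving ties each condition to one location, so local differences get counted as treatment effects. Tree surveyors understate ash dieback in this way when they tag vigorous basal sprouts on the sickest trees.

Your cut may well put smooth tissue in one set and wrinkled in the other. Although they look alike in routine DNA, collagen and histology checks, day-7 viability is some 40 points higher on smooth, which can overturn a detergent ranking.

To mislead your students, though, region would have to change whether any living cells are present. Even wrinkled tissue should leave around half alive after Tergitol, while a completely killed control has none on either surface. The contrast may vary in size, but your answer stays the same. Halve it lengthwise, seed both strips, and give either one the ethanol.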